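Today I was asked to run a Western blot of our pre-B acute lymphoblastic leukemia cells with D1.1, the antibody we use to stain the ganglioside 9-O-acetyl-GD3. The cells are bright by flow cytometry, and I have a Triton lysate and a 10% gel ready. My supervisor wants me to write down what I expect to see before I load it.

The lipid's small size suggests an empty lane, but D1.1 recognizes sugars, and proteins can carry 9-O-acetyl sialic acid that lasts through SDS-PAGE and transfer. I therefore predict many bands, including one around 75 kDa and one around 100 kDa attributed to sialylated nucleolin. That assignment is indirect for D1.1, and our line may differ. I will probe a neighboring strip for nucleolin, then immunoprecipitate nucleolin and blot it with D1.1. I also cannot credit our bright flow signal entirely to ganglioside, which needs its own measurement in a lipid extract.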